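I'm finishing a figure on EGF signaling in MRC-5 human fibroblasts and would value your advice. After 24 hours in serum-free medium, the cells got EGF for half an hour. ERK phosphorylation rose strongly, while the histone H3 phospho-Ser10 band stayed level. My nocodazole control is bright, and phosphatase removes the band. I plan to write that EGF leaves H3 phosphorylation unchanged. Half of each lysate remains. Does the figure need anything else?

In starved fibroblasts, the serine-10 phosphate gained after EGF appears mainly on H3 that is also dimethylated at lysine 9, and many phospho-Ser10 antibodies are blind to that form. Your controls show that the band depends on phosphate, but cannot reveal what goes undetected. Hold that sentence for now.

Obtain an H3K9me2S10ph antibody and challenge both reagents with 0.5 and 1 µg spots of four tail peptides: unmodified, K9me2, S10ph and K9me2S10ph. The newcomer should see just the doubly modified one.

Then rerun your leftovers with both antibodies and total H3, using BSA block and loads within each linear range. Correct for loading, divide by the corrected vehicle average, and give each mark its own panel.

If the dual mark rises, repeat with 750 pM EGF, with and without two hours of 5 µM SB747651A beforehand. This MSK inhibitor should prevent the increase. Confirm comparable cell cycle profiles too.

Not every lab sees this pattern, so let your own paired blots decide the wording.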